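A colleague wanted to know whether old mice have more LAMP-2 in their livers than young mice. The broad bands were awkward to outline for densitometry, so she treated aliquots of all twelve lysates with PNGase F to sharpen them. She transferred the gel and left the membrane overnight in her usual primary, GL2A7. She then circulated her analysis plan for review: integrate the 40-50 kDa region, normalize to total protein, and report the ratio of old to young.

The clone is GL2A7, which will probably give no LAMP-2 signal after PNGase F. Her ratio would then compare background with background. She should quantify the whole smear in undigested lysates, or use an antibody validated on deglycosylated mouse LAMP-2.

Because findings differ among laboratories, she should also check one digest beside its enzyme-free mock. A blank digest with a normal mock, and strong, shifted LAMP-1 detected by C54H11, points to lost recognition, which an independent LAMP-2 antibody can confirm. Empty lanes would say nothing about abundance at either age.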